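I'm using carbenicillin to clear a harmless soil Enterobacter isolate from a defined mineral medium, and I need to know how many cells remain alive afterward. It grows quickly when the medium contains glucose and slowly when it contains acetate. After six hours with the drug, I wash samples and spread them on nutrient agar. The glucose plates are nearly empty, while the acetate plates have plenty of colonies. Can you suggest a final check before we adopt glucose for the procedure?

Your nearly empty plates may overstate clearance. Carbenicillin is a β-lactam, and cells with injured walls may die on rich agar even though they would regrow in your mineral medium. With ampicillin and E. coli, the shortfall can be dozens of fold after fast growth and negligible after slow growth. Whether your organism and drug behave similarly needs checking.

Take samples before and after treatment, wash them, and return them to their original volume in the matching glucose or acetate medium without antibiotic. Set up six tenfold dilution series per sample in that medium, extending beyond the last expected cell. Spread the same suspensions on nutrient agar.

Keep the wells humid at your usual temperature until no more become cloudy, which may take days on acetate. Convert the positives with a most probable number (MPN) calculator, and divide the final MPN by the initial one. Repeat with independent cultures.

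Then examine MPN divided by CFU for each medium. If it stays near one, your plates are adequate. If it rises after treatment, choose your medium from the liquid counts.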